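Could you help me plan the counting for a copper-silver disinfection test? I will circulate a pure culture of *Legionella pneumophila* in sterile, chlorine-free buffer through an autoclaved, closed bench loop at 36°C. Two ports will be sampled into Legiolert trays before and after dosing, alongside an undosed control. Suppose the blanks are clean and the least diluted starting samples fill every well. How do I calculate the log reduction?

A well turns positive when something grows in it, and the number of positive wells gives a most probable number (MPN). In warm, low-chlorine plumbing with mixed flora, false positives can dominate an individual port, probably because other bacteria react with the substrate. That is why such systems need wells confirmed by qPCR at each location. Your loop contains one organism in sterile buffer, and the blanks are clean, so you can read the trays directly.

Neutralize the metals when you sample, and run several tenfold dilutions. A full tray simply means that dilution is above the counting range. Choose one with both positive and negative wells, look up its MPN, and account for sample volume and dilution.

For each port, calculate log reduction = log₁₀(starting concentration/final concentration). Subtract the undosed control's log reduction over the same interval to isolate the effect of dosing. If a final tray has no positive wells, use the detection limit and state the reduction as a lower bound.

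Keep running blanks, and report these reductions without well confirmation.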